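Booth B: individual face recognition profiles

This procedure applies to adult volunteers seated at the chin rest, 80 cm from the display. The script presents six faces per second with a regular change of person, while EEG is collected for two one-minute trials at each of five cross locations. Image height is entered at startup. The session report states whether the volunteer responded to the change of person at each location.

A quick session with 3° faces would make ordinary volunteers look impaired, since only about one in seven passes at every location.

1. Enter at least 9.4 cm (6.7°), because detection reaches its plateau around there.
2. Never shrink images to cancel gaze effects, because you lose signal without clearly removing those effects.
3. For single-location sessions, put the cross just under the nasion. This is a workable compromise, though not a proven optimum.
4. Try other locations before reporting weak discrimination, because even these settings miss roughly 15% of people.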